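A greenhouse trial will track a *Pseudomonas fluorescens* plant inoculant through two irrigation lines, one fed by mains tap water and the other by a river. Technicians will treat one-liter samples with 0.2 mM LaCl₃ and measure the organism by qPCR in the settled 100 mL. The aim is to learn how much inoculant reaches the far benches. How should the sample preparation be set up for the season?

Test capture with and without bicarbonate in each water, without autoclaving, before fixing the recipe.

1. Spike four fresh liters per source with about 10⁶ CFU of the inoculant each. Autoclaved water can show good capture even where real tap water gives no enrichment.
2. Add 20 mM sodium bicarbonate to two bottles per source, then 0.2 mM LaCl₃ to all. Bicarbonate improves capture from tap water, but the gain varies by species and cannot be assumed for *P. fluorescens*. It brings no gain in river water, although that knowledge extends to just one river.
3. Mix for 20 minutes and allow an hour for the flocs to sink.
4. Remove the upper 900 mL, homogenize the rest, and run qPCR on both, since the calculation needs both fractions.
5. Multiply each concentration by its volume and find the floc's share. A tenth means no enrichment.
6. Choose separately for each line. Use lanthanum alone above 60%, add bicarbonate where it clearly lifts a share near 10%, and change methods if neither gives enough sensitivity.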